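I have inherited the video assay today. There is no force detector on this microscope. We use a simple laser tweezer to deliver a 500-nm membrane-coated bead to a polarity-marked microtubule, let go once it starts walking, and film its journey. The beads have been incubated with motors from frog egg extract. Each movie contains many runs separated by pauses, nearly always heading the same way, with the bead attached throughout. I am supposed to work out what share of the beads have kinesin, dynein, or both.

Ordinarily I would tally runs, but a bead that stays attached probably keeps the same motors engaged, so a whole movie amounts to one trial. Lipid mobility is no guarantee that the others get a turn. I will catch each bead, pull it up into solution, turn the laser off long enough for it to tumble, and deliver that same bead to the same track again. I will repeat this and tally deliveries that produce movement. Clear travel each way earns the label "both". The existing movies tell me only which direction prevailed on one delivery.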